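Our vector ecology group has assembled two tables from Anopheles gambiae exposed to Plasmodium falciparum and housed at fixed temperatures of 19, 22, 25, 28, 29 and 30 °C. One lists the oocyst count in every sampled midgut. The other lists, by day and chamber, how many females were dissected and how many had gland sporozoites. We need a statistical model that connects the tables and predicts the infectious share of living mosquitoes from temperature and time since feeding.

Build the model in the order that an infection unfolds.

1. A female acquires oocysts with probability O. Among positives, describe the load n with a zero-truncated negative binomial whose underlying mean and dispersion parameters are μ and k.

2. An oocyst-positive female ultimately develops gland sporozoites with probability C. This step matters most. It is tempting to assume that O captures all heat damage, since early stages are sensitive, but established infections fail too. C is near one in moderate warmth and plunges above 28 °C. Leaving it out inflates predictions at 30 °C by a factor of about seven.

3. Within a successful infection, let each oocyst have an independent development time with cumulative gamma distribution G(t). At least one has finished with probability 1 − (1 − G(t))^n. Averaging over loads gives F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k].

4. Multiply the stages to obtain p(t) = O × C × F(t). Because F approaches one, speed controls when the curve levels off, while O × C controls its height. Only survivors are dissected, so treat mortality separately.

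5. Each empty midgut contributes 1 − O to the likelihood, and each infected midgut contributes O times the probability of its load. Each gland sample contributes a binomial term with probability p(t). Multiply these contributions and fit both tables together, chamber by chamber.

6. Use the chamber estimates to select smooth temperature curves. For example, take logit C = a + bT + cT², and give O its own coefficients.

7. Verify that fitted C resembles late gland prevalence divided by oocyst prevalence. This requires a true plateau. A cool chamber whose prevalence is still climbing shows delay, whereas a hot chamber that settles far below O shows failure.

Support for the size of the drop at 30 °C is limited, and a decline near the cold limit is less certain still. Check the extremes with larger samples at one-degree intervals. Other species, field populations and fluctuating temperatures need fresh estimates, and none of these terms measures transmission per bite.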